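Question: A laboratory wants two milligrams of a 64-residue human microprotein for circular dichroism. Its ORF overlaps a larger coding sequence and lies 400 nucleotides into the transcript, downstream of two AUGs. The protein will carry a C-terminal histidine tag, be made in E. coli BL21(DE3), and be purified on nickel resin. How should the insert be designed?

Model answer: An internal ORF is being taken from its transcript, which raises the question of how much upstream sequence should accompany it. In human cells, ribosomes can scan past such an ORF when it is cloned alone, and its native leader can restore expression despite adding AUGs.

That problem concerns ribosomes that find their start by scanning from the message's 5′ end. Here the host is E. coli, whose ribosomes are positioned directly by a Shine–Dalgarno sequence supplied by the vector. The human leader has no role in this.

The ordinary design is right. Clone only the ORF into a T7 expression vector, with its AUG at the vector's intended start position and its last codon in frame with the tag, then induce and purify as usual.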